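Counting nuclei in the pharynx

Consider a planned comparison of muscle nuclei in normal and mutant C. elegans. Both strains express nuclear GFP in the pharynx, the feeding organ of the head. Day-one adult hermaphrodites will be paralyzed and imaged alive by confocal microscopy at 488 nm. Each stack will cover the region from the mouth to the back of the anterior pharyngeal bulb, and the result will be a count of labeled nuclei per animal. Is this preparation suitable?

Yes. The choice of preparation depends on what shares the image with the reporter. The adult intestine contains granules that fluoresce without any tag, and these can hide or imitate labeled structures that overlap the gut. In day-one adult C. elegans hermaphrodites, brief fixation in 95°C water removes most of that fluorescence at 488 and 561 nm. It is useful for reporters that keep their pattern when live and fixed animals are compared.

Here, however, the stacks stop at the anterior bulb. The intestine begins farther back, beyond the isthmus and the terminal bulb, so no gut granule lies among the nuclei being counted. Heating would remove nothing that interferes with the count, and it dims or disrupts some reporters of the nuclear interior.

Immobilize the worms in 3 mM levamisole, mount them on agar pads and seal the coverslips. Collect stacks through the full depth of the pharynx with the same settings for both strains. Follow each nucleus through neighboring sections so that it is scored only once, and make the counts from the live animals as planned.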